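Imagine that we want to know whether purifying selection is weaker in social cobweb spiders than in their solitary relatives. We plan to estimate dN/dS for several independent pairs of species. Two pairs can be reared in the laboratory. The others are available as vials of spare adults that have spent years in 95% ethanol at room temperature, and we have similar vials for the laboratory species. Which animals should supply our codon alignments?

A quick analysis of just the two living pairs could mistake the quirks of those lineages for an effect of sociality. And we would have thrown away the other pairs on a false assumption, that their RNA must be gone. Cobweb spiders from such vials can yield sequenceable RNA, with good extracts supplying a few thousand shared single-copy genes. Recovery of conserved arachnid genes, the BUSCO set, is around 90%, perhaps including partial sequences.

So we start small. We put vouchers aside, since extraction uses up the spider, and choose a few preserved spares of a laboratory species across the storage ages, plus a fresh one. We blot each, grind it over liquid nitrogen and extract with TRIzol. We screen by capillary electrophoresis, note how many pass, and sequence amplified cDNA from those. Then we compare complete BUSCOs and ortholog counts at the same read depth.

If the stored animals approach the fresh one, we take the remaining vials through that workflow, remove prey and microbial transcripts, and estimate dN/dS across every pair we recover.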